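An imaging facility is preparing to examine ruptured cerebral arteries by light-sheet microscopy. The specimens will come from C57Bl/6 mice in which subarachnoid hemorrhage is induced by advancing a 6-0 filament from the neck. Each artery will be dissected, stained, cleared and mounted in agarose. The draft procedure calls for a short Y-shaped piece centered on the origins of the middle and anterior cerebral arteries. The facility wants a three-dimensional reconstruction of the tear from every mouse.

A reconstruction can contain the tear only if the specimen does, so the dissection should follow from the filament's path.

The filament travels up the internal carotid artery (ICA) and through the bony carotid canal. Just inside the skull, the artery bends. Following it requires a turn of 180° minus the vessel's angiographic angle, which comes to roughly 55° in C57Bl/6 mice. A stiff tip tends to continue straight and can pierce the wall before reaching any fork. In this strain, the usual exit does appear to be the proximal intracranial ICA, so the Y-shaped piece would probably omit most tears.

Some filaments do get around the bend and exit farther on. The specimen must therefore span the whole route, **starting at the carotid canal**.

1. Establish the range of exits in freshly euthanized pilot mice, with the same strain and filament. Advance about 2 mm past resistance. That resistance may arise at the bend, or never occur, so it cannot locate the tip.
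2. Leave the filament in as a marker for the tiny hole. Open the skull laterally from the foramen magnum, lift off the calvarium and press gently on the cerebellum to ease the brain from the base.
3. Follow the filament from the canal, record its exit and cut it before removing the brain.
4. In experimental mice, sever the ICA under direct vision, flush with the canal's inner opening. Cut distally past the bifurcation, retaining a middle cerebral stump and the proximal anterior cerebral artery.
5. Acquire optical sections from the proximal end onward. Require a breach with intact vessel on both sides.
6. If it is missing or meets the cut edge, inspect the skull-base stump. Should this recur, consider decalcifying bone and artery together.

The evidence is limited, the bend is an unproven cause, and these landmarks lack histological validation. Repeat the pilot whenever the strain or filament changes.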